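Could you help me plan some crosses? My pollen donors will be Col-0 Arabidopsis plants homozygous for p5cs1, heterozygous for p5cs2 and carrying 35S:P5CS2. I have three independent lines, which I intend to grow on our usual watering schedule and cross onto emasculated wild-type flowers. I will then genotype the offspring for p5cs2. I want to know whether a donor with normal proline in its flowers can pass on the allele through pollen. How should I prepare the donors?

Transmission counts reflect which pollen grains developed properly inside the donor's flowers, so they answer your question only if those flowers had proline. On your usual schedule they will be short of it. In this mutant, 35S:P5CS2 leaves inflorescence proline low, even when young plants have plenty.

Keep all three lines and prepare them this way:

1. As flowering begins, start watering with 100 mM NaCl twice a week, and continue until the experiment ends. This brings inflorescence proline to roughly that of unstressed wild type.
2. Give wild-type and untransformed mutant donors the same treatment, so that a salt effect cannot pass for a transgene effect.
3. Measure inflorescence proline, make the crosses with flowers that developed during treatment, and calculate the fraction of offspring carrying p5cs2 for each mutant donor.

Expect about half the transgenic donors' pollen to remain defective, since salt neither rescues it nor evidently makes it worse. What you gain is that poor transmission can no longer be blamed on low overall floral proline. Have the solution ready before the donors bolt.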